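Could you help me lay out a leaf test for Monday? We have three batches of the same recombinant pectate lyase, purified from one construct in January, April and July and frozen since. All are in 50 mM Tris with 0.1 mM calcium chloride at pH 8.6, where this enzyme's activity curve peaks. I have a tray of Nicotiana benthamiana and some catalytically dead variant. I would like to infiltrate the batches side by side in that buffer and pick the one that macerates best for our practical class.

Your single buffer is the right choice. A common buffer misleads when the candidates have different pH optima, because it favors whichever one it happens to suit. Such candidates must be profiled and dialyzed separately. Your batches are all one protein, already at its optimum, so the buffer favors none of them.

1. Thaw and spin each batch, measure the soluble protein, and adjust to 0.4 mg/mL with the same Tris and calcium solution.
2. Put five patches on each of several leaves: the three batches, buffer alone and the dead variant at the same concentration. Rotate their positions between leaves.
3. Inspect them after about five hours, then every day for up to a week. Note softening and dry necrosis separately, always against that leaf's controls.
4. If buffer alone injures the leaf, weaken it for all treatments. If every batch collapses the tissue completely, dilute them equally and repeat.
5. Check any sluggish batch on polygalacturonate at 235 nm before throwing it out.

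Give the class the batch that softens leaves soonest and most consistently, and record that you tested at pH 8.6.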